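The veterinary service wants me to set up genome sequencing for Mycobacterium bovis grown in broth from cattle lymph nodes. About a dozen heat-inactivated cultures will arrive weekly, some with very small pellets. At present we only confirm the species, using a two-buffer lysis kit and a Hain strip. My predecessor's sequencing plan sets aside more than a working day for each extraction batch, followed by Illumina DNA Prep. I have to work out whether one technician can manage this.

I should pilot our existing GenoLyse kit, with purification added, before committing anyone to CTAB. My instinct was to exclude it, since alkali separates strands and tagmentation requires duplex DNA. Yet with human tuberculosis cultures, enough usable DNA survives or re-forms to sequence about as well as CTAB extracts.

I will lyse saline-washed, DNase-treated cells, extending the 95°C step to ten minutes, then spin for ten minutes at 21,000 × g. To 190 µL of supernatant I will add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. After an hour at −20°C and ten minutes' spinning at 4°C, I will wash with 70% ethanol, dry, dissolve in 20 µL of water, and clean with 20 µL of AMPure XP beads.

Yield alone cannot approve a reagent, as Xpert buffer gives plentiful but unusable extracts. I will screen by amplifying about 600 bp of mycobacterial DNA, then judge library concentration, size, mapping and depth. Support for this route is limited, so my pilot needs individual cattle isolates, small pellets included, with CTAB alongside.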